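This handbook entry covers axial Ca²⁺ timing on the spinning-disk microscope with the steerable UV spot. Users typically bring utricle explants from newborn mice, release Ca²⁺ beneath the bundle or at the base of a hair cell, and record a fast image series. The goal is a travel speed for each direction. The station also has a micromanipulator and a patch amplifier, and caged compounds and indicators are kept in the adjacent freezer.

1. Keep cells unpatched and load them with AM esters. Whole-cell access removes native buffers and keeps feeding in chelating cage. The probable result is a sink, and speeds can fall to a third and differ falsely by direction.
2. Freshly dilute NP-EGTA AM and Fluo-4 AM from 4 mM DMSO stocks to 20 µM each in DMEM. Include 250 µM sulfinpyrazone so that cells retain the dye.
3. Allow 40 minutes at 37°C for uptake, rinse three times in L-15 to clear external ester, and image immediately at room temperature.
4. Target one pole with a 5 µm spot for about 5 ms. Extend the pulse only until the other pole responds, since strong flashes can saturate the indicator.
5. Compute (F − F₀)/F₀ from each pixel's preflash mean to correct for uneven brightness. Estimate speed as the slope of distance against half-rise time.
6. Match batches and amplitudes when comparing directions, because internal concentrations are unknown.
7. Check a lighter loading too, because esters add some buffering and the supporting evidence is sparse and cochlear.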